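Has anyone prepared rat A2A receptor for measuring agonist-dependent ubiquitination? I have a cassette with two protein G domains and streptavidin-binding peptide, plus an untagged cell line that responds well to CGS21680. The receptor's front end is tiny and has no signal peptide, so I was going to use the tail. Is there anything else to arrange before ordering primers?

Design those primers for N-terminal tagging. Human A2A signals normally with your cassette on its tiny front end, whereas putting it on the tail raises the cAMP EC50 some twentyfold without altering antagonist affinity.

That is only a starting point for rat, so verify it. Match tagged and untagged lines by Bmax, run complete CGS21680 cAMP curves and divide the tagged EC50 by the untagged one. Look for a ratio around one and similar maximal responses. Whether ubiquitination is normal still needs its own check.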